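In ab initio multiple spawning with FMS90, raising the overlap threshold omax does not converge the basis. In a two-dimensional, two-state butatriene cation model, both a high value (0.9) and a low value (0.1) slow population transfer. If you treat omax as a redundancy limit and push it up, you risk mistaking an artificially long excited-state lifetime for a better-converged one.

This happens because one number controls two opposing overlap tests. At the spawning point, the child basis function must overlap its parent by more than omax. After back-propagation, it must overlap the existing functions by less than omax. High values reject useful children through the first test, and low values reject them through the second.

A value of 0.6 avoids this extra slowdown in the model, and about 0.4–0.6 is a reasonable working range, although its limits are a matter of judgment. In full-dimensional trans-azomethane, populations are insensitive to omax near 0.6, so no fine-tuning is needed. The effect of extreme values in full-dimensional molecules is not established, but avoiding them is a cheap precaution.

For a new system, rerun a subset of identical initial conditions at 0.4 and 0.6. Compare populations and count accepted and rejected spawns, because norm and energy conservation will not reveal missing ones. If the populations agree, keep 0.6. If they differ, confirm this with more initial conditions and find which test rejects the spawns. Then try lowering omax if it is the parent test, or raising it if it is the redundancy test.

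Loosening a threshold is still the right way to converge the other spawning criteria. In both systems, populations converge as the coupling threshold csthresh decreases, and high values sharply slow decay in the model. A poor csthresh can shift populations more than omax does, so lower it until they stop changing. Keep poptospawn, the minimum population needed to spawn, at 0.01 or below, which avoids the trapping that values above 0.1 cause in the model. In a code with separate thresholds for the two overlap tests, you can also treat the redundancy threshold purely as a redundancy limit.

In FMS90, converge the basis by lowering csthresh and poptospawn, and set omax to about 0.4–0.6, starting at 0.6.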